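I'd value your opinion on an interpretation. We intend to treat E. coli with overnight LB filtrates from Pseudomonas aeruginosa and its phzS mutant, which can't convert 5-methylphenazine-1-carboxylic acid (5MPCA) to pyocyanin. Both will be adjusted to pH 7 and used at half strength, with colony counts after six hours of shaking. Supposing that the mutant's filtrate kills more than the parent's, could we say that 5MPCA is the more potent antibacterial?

Many would ask whether the spent media differ in alkalinity, but your pH adjustment disposes of that. I'm more concerned that you treat the removal of one compound as the addition of its precursor. A metabolic block guarantees no such exchange. The precursor may never accumulate, while other things in the medium change and take effect under its name.

Your mutant will lack pyocyanin, but its overnight medium may also lack any substantial 5MPCA. Why this happens is unresolved, and findings differ between laboratories, so it needs checking in your strain. If it holds, the extra killing would come from something else, and you would be ranking the potency of a compound that was barely present. Even with 5MPCA there, a potency claim would need concentrations.

First examine both filtrates by positive-mode LC-MS, looking within 10 ppm of m/z 239.0815 for 5MPCA and 211.0866 for pyocyanin. For a cleaner comparison, produce it in E. coli K-12 expressing phzA-G, phzM and phzS frameshifted at nucleotide 998, beside intact-pathway, precursor-only and empty-vector strains. Grow all four overnight at 30 °C under plasmid selection, use a target that tolerates the antibiotic, and confirm what each makes. Bring every filtrate to 5 mM dithiothreitol just before the assay, since reduction increases activity. Attribute any killing specific to the frameshift strain to the mixture of 5MPCA and its spontaneous red derivatives.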